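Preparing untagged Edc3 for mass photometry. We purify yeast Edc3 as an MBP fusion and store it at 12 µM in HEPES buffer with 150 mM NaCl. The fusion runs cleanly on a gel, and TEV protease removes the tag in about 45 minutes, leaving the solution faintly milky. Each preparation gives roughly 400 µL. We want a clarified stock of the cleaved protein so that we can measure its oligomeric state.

Do not simply add salt, dilute and spin. Edc3 forms condensates below 1 µM that resist salt and glycerol, so the spin can discard your protein. Use arginine, and add it early. The amounts below are starting points.

1. Keep most of the stock tagged, because the tag keeps it soluble. Cleave small aliquots at the working concentration in 25 mM HEPES pH 7.5, 150 mM NaCl and 0.5 mM TCEP. Acidic buffer tends to favor condensation.
2. **Within an hour of clouding, add pH-adjusted arginine to 0, 50, 100, 250, 500 and 750 mM.** Day-old condensates need more arginine and may become unrecoverable. Keep protein concentration equal, and include high-salt and glycerol tubes for comparison.
3. Inspect each tube by microscopy, save an unspun sample, and spin. On a gel, divide the supernatant's Edc3 band intensity by that of an equal unspun volume. This measures recovery, which imaging alone cannot establish.
4. Choose the lowest arginine concentration giving nearly complete recovery. Confirm that TEV works in it, then cleave the main batch in that buffer so that condensates have no chance to age.
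5. Keep arginine present through chromatography and clarification, because removing it can restart condensation. Save all fractions until you have located the protein.
6. Measure the same day, diluting just before acquisition. Match the residual arginine in the blank and calibrants so that buffer differences do not bias the masses.
7. Compare two residual arginine concentrations, since arginine may weaken native oligomers. Check for aggregates and, if possible, compare mass and binding activity with protein that never condensed. A clear solution does not prove native folding.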